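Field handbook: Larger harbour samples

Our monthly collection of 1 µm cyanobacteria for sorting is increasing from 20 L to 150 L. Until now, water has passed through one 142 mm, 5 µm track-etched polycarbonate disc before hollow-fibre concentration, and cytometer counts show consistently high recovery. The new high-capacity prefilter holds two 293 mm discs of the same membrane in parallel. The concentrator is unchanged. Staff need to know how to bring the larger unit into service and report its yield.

A filter's rating tells you which large particles it stops, while the passage of small cells also depends on its construction. Fibrous cartridges can trap a third or more of 1 µm cells even at a 20 µm rating. Switching to one calls for a much coarser starting grade and a comparison of recoveries.

This unit, however, holds the same track-etched membrane as before. Cells still cross a thin sheet through discrete holes, with no fibrous thickness to catch them. Keep the 5 µm rating and scale up normally.

1. Check the load per unit area, because this governs clogging. Area increases by 2 × (293/142)², or about 8.5 times, while volume increases 7.5 times. Each square centimetre therefore handles slightly less water than before.
2. Seat the discs flat, wet them and vent the holders. Creases at the seal let large plankton bypass the membrane, and trapped air wastes area.
3. Mix the harbour sample, record its volume and save an aliquot. This establishes how many cells went in.
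4. Pump within the usual pressure limit and the concentrator's flow range. Change the discs if flow drops sharply, since a bloom can block them at any scale.
5. Collect the concentrate with the usual rinse and record the combined volume, so that cells left in the lines are included.
6. Count both samples by flow cytometry. Report yield as concentrate concentration × concentrate volume, and recovery as that yield divided by (input concentration × input volume). Concentrations alone would only show enrichment.
7. Enter recovery in the monthly log, where a departure from the normal range will reveal leaks, clogging or incomplete rinsing.
8. Sort as usual, because the size fraction reaching the sorter is unchanged.

There is no need to screen coarser filters, which would only admit more unwanted plankton here.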